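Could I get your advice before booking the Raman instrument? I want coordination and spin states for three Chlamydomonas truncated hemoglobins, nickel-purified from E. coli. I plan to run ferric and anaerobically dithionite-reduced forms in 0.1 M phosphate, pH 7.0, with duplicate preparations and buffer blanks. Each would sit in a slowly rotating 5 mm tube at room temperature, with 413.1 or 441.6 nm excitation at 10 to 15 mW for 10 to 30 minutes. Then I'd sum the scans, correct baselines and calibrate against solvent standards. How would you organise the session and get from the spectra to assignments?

Laser damage deserves a rough budget. At most, 15 mW deposits 27 J in 30 minutes, enough to warm an insulated 0.5 mL sample by 13 °C, but a rotating tube sheds heat within minutes, leaving a harmless few degrees. At 50 μM, each heme absorbs up to a few thousand photons, so converting 10% requires a quantum yield around 3 × 10⁻⁵. Iron hemes relax within picoseconds, making substantial destruction unlikely. Ferric photoreduction is easier, but would reveal itself as a growing band near 1360 cm⁻¹.

The plan is sound. Calibrate at each wavelength, run blanks, then measure ferric samples at 413.1 nm and sealed ferrous samples, with roughly 1 to 2 mM dithionite, at either line, remembering that 441.6 nm favours five-coordinate ferrous heme. Compare early and late scans before summing, and take absorption spectra before and after. Read oxidation state from ν4, approximately 1370–1377 cm⁻¹ for ferric and 1355–1362 for ferrous. Ferric ν3 near 1480 indicates six-coordinate high spin, 1490 five-coordinate high spin, and 1505 six-coordinate low spin. Ferrous ν3 near 1470 indicates five-coordinate high spin, and 1493 six-coordinate low spin. Confirm with ν2, roughly 1555–1570 for high spin and 1580–1590 for low spin. Two ν3 bands indicate a mixture.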